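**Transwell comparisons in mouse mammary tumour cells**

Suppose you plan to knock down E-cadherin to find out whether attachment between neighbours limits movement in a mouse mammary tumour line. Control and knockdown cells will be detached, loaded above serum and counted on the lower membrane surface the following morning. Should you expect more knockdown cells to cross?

1. **Pilot dense seeding both with and without a settling period.** An immediate start might give similar counts despite real restraint. In starved human A375 melanoma cells, unsettled or sparse controls migrate about as much as NECTIN1 knockouts, so check for that risk in your line.
2. **Borrow the A375 conditions as a starting point.** Use 40,000 cells per 6.5 mm insert, and rest one set for 12 hours without serum, insulin or IGF1 before moving it over serum.
3. **Match total starvation between sets.** Otherwise its effects are confounded with settling.
4. **Examine spares at transfer.** Check viability, stain for junctions and count early crossers. Subtract those from the final absolute counts, since they preceded the gradient.
5. **Judge a negative by its controls.** No gap in either set is credible for these conditions if migration is measurable and controls have junctions. Without junctions, their role remains untested.
6. **Choose from the pilot.** If both sets show the same gap, skip settling. If settling lowers control migration and opens a gap, adopt it.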